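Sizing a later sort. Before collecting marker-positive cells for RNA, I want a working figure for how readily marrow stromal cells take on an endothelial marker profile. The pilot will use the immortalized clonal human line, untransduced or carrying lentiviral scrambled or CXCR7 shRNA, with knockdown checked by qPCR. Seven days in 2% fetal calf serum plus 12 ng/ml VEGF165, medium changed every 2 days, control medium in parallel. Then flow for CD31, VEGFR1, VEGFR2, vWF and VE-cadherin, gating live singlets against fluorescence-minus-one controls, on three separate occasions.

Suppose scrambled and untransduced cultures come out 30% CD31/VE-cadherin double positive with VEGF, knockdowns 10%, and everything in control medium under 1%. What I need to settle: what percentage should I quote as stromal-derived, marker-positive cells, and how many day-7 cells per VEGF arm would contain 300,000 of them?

My first question is whether the double-positive cells really descend from stromal cells. In a primary marrow culture, a few endothelial cells or progenitors could expand in VEGF. Going from under 1% to 30% would take at least five or six more doublings than their neighbours managed that week, which is demanding in 2% serum. More decisively, this is an immortalized clonal line, so there is no residual marrow population to expand. It would take laboratory cross-contamination, and nothing here suggests that. I see no reason to discount the figure for origin.

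Next I wonder whether the staining could inflate it. Fluorescence-minus-one controls don't capture nonspecific antibody binding, but the stained control-medium cultures are under 1%, and dead cells and doublets are excluded. Background would have to rise enormously, in two channels and only with VEGF, to explain 30%. That seems unlikely, and subtracting less than one point would hardly alter the plan.

Then I separate the cells present from the cells collected. CD31 and VE-cadherin are surface markers, so they suit a live sort for RNA, provided the harvest and surface staining match the pilot. Washing, gating and sorting will lose some, and as a rough allowance I would expect to recover 50 to 70%. That affects how much to grow, while leaving the measured percentage intact.

I would quote about 30% of live singlets as stromal-derived, CD31/VE-cadherin double-positive cells for the untransduced and scrambled cultures, and 10% for the CXCR7 knockdown, specifying this line after seven days in VEGF. To contain 300,000 positives, that means 1 million live day-7 cells in each of the untransduced and scrambled arms and 3 million in the knockdown arm. If I needed 300,000 in the collection tube, I would grow roughly 2 million and 6 million respectively.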